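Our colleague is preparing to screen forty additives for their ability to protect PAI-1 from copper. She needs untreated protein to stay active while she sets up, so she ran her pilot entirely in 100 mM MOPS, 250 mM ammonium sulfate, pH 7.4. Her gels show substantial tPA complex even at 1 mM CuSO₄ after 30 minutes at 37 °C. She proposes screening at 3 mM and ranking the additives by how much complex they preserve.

The screen needs a large loss of activity for additives to prevent, and her buffer is already preventing much of it. At 250 mM ammonium sulfate, the copper midpoint lies above 1000 µM, compared with about 150 µM at 100 mM. Moving to 3 mM would mean ranking additives on protein that is already protected, at a dose that may still leave a poor assay window. She should separate storage from exposure.

1. Keep 10 µM PAI-1 cold in the existing buffer throughout setup. This meets her need for stability.
2. Prepare the copper solutions in 17 mM MOPS at five-thirds of their final concentrations. Correct them to pH 7.4 at 37 °C, because copper acidifies them.
3. At the last moment, combine 20 µL of protein with 30 µL of solution. The reaction now contains 4 µM PAI-1, 50 mM MOPS and 100 mM ammonium sulfate.
4. Incubate with zero and 5–1000 µM copper for 30 minutes at 37 °C. Include a parallel high-salt series, since recovery of sensitivity after dilution needs verifying. If both curves are flat, recheck the final salt first.
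5. Add equimolar tPA, separate by non-reducing SDS-PAGE and subtract background from the complex bands.
6. Divide by the matching incubated copper-free control, which will itself lose about a quarter of its activity. Plot against log copper and interpolate a dose leaving about 20%. Expect it to exceed 150 µM, though that figure is only a starting estimate.
7. Confirm the dose after the full cold hold, at the protein concentration used for screening.
8. Screen each additive with and without copper, keeping the timing fixed. Count any salt that it brings, because extra ammonium sulfate could masquerade as a hit.

She can then rank additives by the fraction of activity retained. For any that may alter baseline stability, she should also measure half-lives with and without copper.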